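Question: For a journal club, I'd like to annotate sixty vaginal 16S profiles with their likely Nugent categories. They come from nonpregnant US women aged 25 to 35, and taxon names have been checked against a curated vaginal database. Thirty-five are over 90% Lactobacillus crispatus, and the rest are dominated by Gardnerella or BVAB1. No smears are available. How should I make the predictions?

Best answer: Misnamed taxa would be most people's first worry, but your database check covers that. Forecasting one assay from another also becomes risky when specimens fall outside what its scoring was meant for. With Nugent scores, that happens when Lactobacillus, Gardnerella and BVAB1 are all scarce. Communities dominated by Enterococcus or Staphylococcus then most often score 0–3 despite a calculated 4–6. The reason is unknown, so they need predictions drawn from paired smears.

Every one of your profiles is dominated by one of the three taxa for which the conversion generally works, so that exception doesn't arise.

Translate the taxa into morphotypes and add the points in the ordinary way. Label the thirty-five L. crispatus profiles as likely low, 0–3, and the twenty-five Gardnerella or BVAB1 profiles as likely high, 7–10.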